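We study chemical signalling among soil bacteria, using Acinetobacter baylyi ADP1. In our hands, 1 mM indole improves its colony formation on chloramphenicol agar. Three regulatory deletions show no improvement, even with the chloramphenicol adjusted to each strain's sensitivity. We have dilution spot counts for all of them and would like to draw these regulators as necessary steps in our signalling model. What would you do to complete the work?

Give each strain its own indole series before drawing the model. A deletion can raise or lower the concentration that protects, so testing only the parent's dose can make a working response look absent.

1. Keep chloramphenicol doses that inhibit all strains strongly and about equally. Combine each, and a drug-free control, with 0, 0.1, 0.25, 0.5 and 1 mM indole, making ten plates per strain.
2. Box the indole concentrations separately, because the vapour is active, and count at one fixed time.
3. Let S(i) be the viable count with drug divided by that without drug at indole dose i. Plot log10[S(i)/S(0)]. Treat blank spots as detection limits and mark doses where indole itself impairs growth.
4. For unresponsive mutants, add 0.05 mM, 2 mM if tolerated, and nearby chloramphenicol doses.

A displaced peak suggests that the regulator affects the effective dose, and a smaller peak suggests that it contributes. Draw it as necessary, within the tested range, only when complementation restores an otherwise flat curve. Such shifts are known mainly from qualitative Pseudomonas work, so your curves must establish whether they occur in ADP1.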